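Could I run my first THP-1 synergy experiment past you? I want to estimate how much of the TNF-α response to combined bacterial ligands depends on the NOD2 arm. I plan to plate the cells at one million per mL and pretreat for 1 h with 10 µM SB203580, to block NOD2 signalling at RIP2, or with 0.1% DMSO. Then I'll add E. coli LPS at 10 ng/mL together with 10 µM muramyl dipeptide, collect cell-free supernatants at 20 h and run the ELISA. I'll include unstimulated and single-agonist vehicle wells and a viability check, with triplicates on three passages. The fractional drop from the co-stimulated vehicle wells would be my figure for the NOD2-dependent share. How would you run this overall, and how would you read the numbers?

Let's draw both arms: LPS signals through TLR4, and muramyl dipeptide through NOD2 and RIP2. Both then feed into NF-κB and p38. For our subtraction to work, the inhibitor must spare the LPS arm.

Could it block TLR4 itself? We have little reason to expect that, but the trouble lies downstream. SB203580 does inhibit RIP2, yet it is primarily a p38 inhibitor, and p38 supports TNF-α mRNA stability and translation. At 10 µM we would expect it to remove much, probably most, of the LPS response even without NOD2 stimulation. Viability could look fine, and our vehicle-only single-agonist wells would never reveal this.

So we would probably see a large drop that overstates NOD2 dependence, and we cannot use it as the share. We should keep the doses and timing, but use a selective RIP2 inhibitor such as GSK583, titrated to spare LPS alone, or NOD2 knockout cells. We then run unstimulated, LPS, dipeptide and combined wells, each with and without the block. After subtracting baseline, (combined − LPS)/combined estimates the NOD2-dependent share, while combined minus both single responses gives the synergy. A clean block should bring the combined response down to about the LPS-only level.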